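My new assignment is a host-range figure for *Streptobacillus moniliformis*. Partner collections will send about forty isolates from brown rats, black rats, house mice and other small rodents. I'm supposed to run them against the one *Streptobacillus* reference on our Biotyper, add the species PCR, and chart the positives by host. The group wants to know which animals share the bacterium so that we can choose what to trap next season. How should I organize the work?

The detail that matters is that single reference. Against it, a sister species can score 2.0 or higher just as *S. moniliformis* does, and the PCR may be positive as well. If one host carries only the sister, I could draw a shared bacterium where there are really two, and misdirect a season's trapping.

So my spreadsheet starts with "*Streptobacillus* sp." for every high scorer. I'll keep plausible low scorers too, since they could still belong to the genus.

Next I'll obtain about 1,480 bases of 16S from each and align them with the type strains. I expect real members at 99.8–100% and sister lineages near 98–98.6%. I mustn't let the software group them at 97% or 98%, which could erase the very distinction I need.

Then I'll concatenate *groEL*, *recA* and *gyrB*, add type strains and confirmed isolates, and run a maximum-likelihood tree with 100 bootstraps. Membership of the *S. moniliformis* cluster earns the name. For anything on the edge, I'll get a genome and calculate average nucleotide identity to the type strain in each direction, taking 95–96% as the dividing line.

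I can't simply correct the counts with an error rate. The false match is known for one lineage on DB 5627, its frequency isn't established, and results are mixed across labs. To see how our system behaves, my first 16S batch will hold several high scorers and a confirmed control. If all reach 99.8%, those calls stand, though the library might still accept a sister from another host. If one branches off while the control matches, it stays "sp." pending the tree or genome.

I'll book the sequencing now, mark a host positive only when it has a confirmed isolate, and give other lineages their own rows in the figure.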